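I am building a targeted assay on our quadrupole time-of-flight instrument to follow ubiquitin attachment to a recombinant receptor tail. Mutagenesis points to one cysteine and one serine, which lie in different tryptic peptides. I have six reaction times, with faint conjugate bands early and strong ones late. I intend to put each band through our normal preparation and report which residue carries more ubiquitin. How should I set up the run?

The usual routine is to reduce, alkylate, digest and compare peak areas, but DTT strips ubiquitin from cysteine, and a double iodoacetamide adduct has the mass of diglycine. Leave both reagents out. Both linkages can then survive boiling and in-gel trypsin well enough for identification from strong bands.

Your early samples have less margin, since heat and prolonged mild alkalinity can remove esters too. Denature the whole series in SDS without heating.

Calculate targets as m/z = (M + 114.0429 + 1.00728z)/z, where M is the unmodified peptide mass and z is the charge. Include charges three and four. Demand accurate precursors, fragments that fix the position, and no signal without ATP.

Survival evidence comes from one purified enzyme, so first run ubiquitin-loaded E2 and its loaded catalytic cysteine-to-serine variant through your assay. Should these work while a receptor site is missing, consider 3 hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C. Check that digest on the standards, because its diglycine recovery is unknown.

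Report which sites you identify. Peak areas cannot rank their occupancy, because losses may be large and unequal.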